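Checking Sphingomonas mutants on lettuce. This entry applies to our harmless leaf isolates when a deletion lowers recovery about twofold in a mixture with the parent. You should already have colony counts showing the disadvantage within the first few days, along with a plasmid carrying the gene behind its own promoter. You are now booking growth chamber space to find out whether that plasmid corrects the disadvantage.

A short booking could make a good plasmid look useless, because rescue may emerge long after the defect. Evidence for this lag is slim and comes from another leaf bacterium, so establish the timing here.

1. Book through the late plateau of the parent's growth curve and make that your primary harvest. Also sample rapid growth and the early plateau, which reveal any lag or short-lived defect.
2. Pair the mutant and complemented strain individually with the parent at 1:1. Harvest both every time, since rescue can be judged only while the mutant is impaired.
3. Use three or more replicates in each of three experiments, because noise easily hides twofold effects.
4. Score plasmid retention and run an empty vector, so that late samples are judged on evidence.
5. Compute log[(test/parent harvested) ÷ (test/parent applied)] to correct for uneven mixing.
6. Require a significant improvement over the mutant. Call it partial if below zero, or consistent with full rescue if indistinguishable from zero. Give confidence intervals, since scatter can mimic full recovery.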